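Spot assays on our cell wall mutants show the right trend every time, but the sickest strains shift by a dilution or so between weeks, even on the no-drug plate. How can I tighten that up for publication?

The likeliest cause is the inoculum, since sick wall mutants lyse and clump, making OD a poor guide to live cells. Streak fresh from the freezer each time, which also limits suppressors, and harvest at OD 0.4 to 0.6. Growing and diluting every strain in medium with 1 M sorbitol helps, as does spotting promptly rather than leaving cells in water.

Use fivefold dilutions, mixing just before spotting, and keep plate volume, age, drying and incubation time constant. If it still drifts, count colonies on sorbitol plates and adjust the starting ODs to match viable cells. If you use YPD, try synthetic complete alongside too. Rich medium can harm the cytokinesis mutant hof1Δ, though wall mutants may differ, so switch only if viability improves.

A one-dilution shift with a consistent trend is already publishable. Show a representative of three independent experiments, with wild type on every plate and the matching no-drug control alongside.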